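Some Campylobacter fetus subsp. venerealis isolates that are biovar intermedius by PCR give a negative lead acetate strip for hydrogen sulfide (H2S) after 72 hours in cysteine medium. Most of these turn positive by five days, while biovar venerealis stays negative. Assigning the biovar at the standard 72 hours therefore mislabels some intermedius isolates as venerealis.

**When should I read the strip?**

Read every 72-hour negative again at five days. In at least one collection, mainly from Spanish breeding bulls, the two extra days cut missed intermedius isolates from about a fifth to about one in twenty-five. These rates are unproven elsewhere, so allow for late positives in your own lab without assuming the same frequency.

**Why does a strip stay negative?**

In biovar venerealis, the likely explanation is a partly deleted L-cysteine transporter. Intermedius can stay negative even with full-length transporter genes. Low metabolic activity is one unproven explanation for its late or absent blackening, and a light inoculum or marginal test sensitivity is another. The later reading helps either way.

**What if it is still negative at five days?**

L-cysteine transporter PCR is a workable follow-up. Read a 714 bp product as intermedius and a 310 bp product as venerealis. This identifies the genotype and does not show that H2S is made.

**Does the subspecies need confirming first?**

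Yes, because subsp. fetus also has the intact transporter and usually blackens the strip. Use PCR, because tolerance of 1% glycine mislabels some subsp. venerealis isolates as subsp. fetus, at rates that vary between labs. Require both nahE and ISCfe1, since at least one C. hyointestinalis strain also amplifies with the ISC2 primers for ISCfe1.

Prefer ISC2 primers, or use them to retest nahE-positive isolates that are ISCfe1-negative with the older 2007 primers. Simulated PCR predicts that the 2007 primers miss about a fifth of sequenced subsp. venerealis strains and that ISC2 detects them, although the two assays agree at the bench in at least one collection.

**How do I check a run, and what do I report?**

Incubate an uninoculated vial, a biovar venerealis strain and a known H2S-producing intermedius strain alongside your isolates for five days. If either of the first two blackens its strip, or the intermedius control does not, check purity and reagents before trusting the run. If the controls behave, report strip-positive subsp. venerealis isolates as intermedius and run transporter PCR on the negatives. Report those giving 310 bp as biovar venerealis. For those giving 714 bp, favour intermedius and report both results.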